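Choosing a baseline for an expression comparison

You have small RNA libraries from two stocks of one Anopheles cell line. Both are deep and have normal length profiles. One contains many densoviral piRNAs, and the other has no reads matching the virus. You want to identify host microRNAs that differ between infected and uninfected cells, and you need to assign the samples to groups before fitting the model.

Labeling the second stock "uninfected" could give you a list of supposed infection markers drawn from two infected cultures. Cells can harbor densovirus without turning its RNA into small RNAs, even while a sister stock does so abundantly. Evidence for such misses is limited and gives no rate, so check your own cells before assigning groups.

Make random-primed cDNA from each stock's total RNA, and amplify two viral regions and a ribosomal protein gene. Include positive, water and no-reverse-transcriptase controls. Because viral DNA carries over, compare untreated, DNase-treated and RNase-treated aliquots. A product that withstands DNase and needs reverse transcriptase indicates transcripts, whereas one that withstands RNase indicates DNA. Require both viral regions to agree, and test outside the piRNA-producing segment if an integrated fragment is possible.

Use the second stock as the baseline only if this controlled test is negative. If both stocks are positive, you are comparing infected stocks with different small RNA responses, and your original question needs another control culture. Until then, leave the group label undetermined.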